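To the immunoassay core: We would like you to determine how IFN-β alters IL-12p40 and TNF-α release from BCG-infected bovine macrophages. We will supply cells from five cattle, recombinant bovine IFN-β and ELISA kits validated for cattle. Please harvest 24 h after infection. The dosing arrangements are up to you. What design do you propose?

Thank you. Species cross-reactivity is the usual concern with cattle work, but your cytokine and kits already take care of it.

The open choice that matters is where treatment falls relative to challenge. Cells forewarned by a signal can behave quite differently from cells that receive it with the threat, even changing the direction of their response. A single dosing time might thus lead us to label IFN-β an inhibitor or an enhancer of the BCG response when it is both.

Mouse macrophages infected with M. tuberculosis release less of your two cytokines when IFN-β arrives near infection, and more after 8–12 h of pretreatment, despite increased IL-10. Priming may explain this, and we cannot assume that cattle match. We propose dosing at 12, 8, 4, 2 and 0 h before a single infection, with matched washes, and adding IL-10 and IL-1β assays. Receptor loss would be a separate experiment. You would receive treated-to-untreated ratios for each animal at each lead, with no averaging across schedules.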